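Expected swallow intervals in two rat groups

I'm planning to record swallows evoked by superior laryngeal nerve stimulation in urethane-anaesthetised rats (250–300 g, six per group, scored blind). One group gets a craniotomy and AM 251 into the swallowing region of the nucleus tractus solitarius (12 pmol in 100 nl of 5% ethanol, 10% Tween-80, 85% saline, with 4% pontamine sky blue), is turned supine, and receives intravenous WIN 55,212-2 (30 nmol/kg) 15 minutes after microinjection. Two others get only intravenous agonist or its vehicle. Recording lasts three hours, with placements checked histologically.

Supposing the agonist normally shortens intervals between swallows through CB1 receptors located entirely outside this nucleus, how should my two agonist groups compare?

If the relevant CB1 receptors lie entirely outside the nucleus, antagonist confined within it leaves them available to the intravenous agonist. Their influence can still pass through the swallowing circuit, provided that circuit works.

Only one group undergoes surgery and microinjection, so local disruption could imitate blockade. Ethanol and Tween-80 can disturb membranes, and pontamine sky blue can interfere with purinergic signalling and vesicular glutamate uptake, although its charge limits entry into cells. However, 100 nl is a conventional volume, equivalent to a sphere roughly 0.6 mm across before spreading, placed in an elongated, bilateral network. Disruption sufficient to erase facilitation would probably also slow or abolish the reflex itself. Selective loss of the drug response with otherwise normal swallowing is unlikely, and evoking swallows just before the agonist would check the circuit's condition.

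AM 251 could also escape the site. The whole dose is only about 0.04–0.05 nmol/kg, over 600 times below the agonist dose, so systemic blockade is implausible. Local diffusion would matter if the responsible receptors lay immediately beside the injection, but nothing given places them there.

The two agonist groups should therefore show similar shortening of swallow intervals relative to the vehicle group, with similar time courses. Local AM 251 should not prevent the effect. If it unexpectedly did, a group microinjected with solvent and dye before the agonist would be needed before attributing that loss to receptors in the nucleus.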